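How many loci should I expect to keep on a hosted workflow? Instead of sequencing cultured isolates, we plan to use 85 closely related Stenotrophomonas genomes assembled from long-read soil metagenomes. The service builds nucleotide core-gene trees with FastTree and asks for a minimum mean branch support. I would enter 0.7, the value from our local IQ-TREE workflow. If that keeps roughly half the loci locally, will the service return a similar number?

Most people would copy the 0.7 across, but that can let about nine loci in ten through. In core genes of close relatives like yours, FastTree's supports can average well above IQ-TREE's SH-aLRT, even with a more thorough search.

Before relying on the service, run 30–50 loci through both programs, divide IQ-TREE's supports by 100, and compare which loci pass and how they rank. Until you have confirmed matching choices, select loci locally using IQ-TREE with ModelFinder, `-fast` and SH-aLRT, and check the share retained.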